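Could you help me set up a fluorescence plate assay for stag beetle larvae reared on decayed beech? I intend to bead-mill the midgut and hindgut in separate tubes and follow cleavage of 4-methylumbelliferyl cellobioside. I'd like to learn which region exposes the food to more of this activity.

Separate contents from walls before anything goes into the mill. In oak-fed adults of *Odontotaenius disjunctus*, whole segments put the midgut first for cellulase and xylanase, yet its collected contents hold only about a fifth of that activity, and the combined hindgut contents outrank them. A fluorescent substrate cannot tell you which fraction an enzyme came from. Your larvae may divide their activity differently, so start with contents and build in a check.

1. Weigh the larvae, reserving some for intact segments. Measure each region's pH in spare animals.
2. Separate the regions and slit each lengthwise in a recorded volume of cold buffer at its pH. Open the peritrophic membrane in the midgut.
3. Collect all the contents, wood included, and put each wall in its own tube.
4. Sonicate the contents and centrifuge at 20,000 × g for 10 minutes at 4°C. Save the supernatant.
5. Wash the pellet three times with protease inhibitor solution, extract it in CelLytic B for 10 minutes on ice, and spin briefly. Don't skip this, since particles carry about half the luminal activity in the anterior hindgut of *O. disjunctus*.
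6. Homogenize the walls and the reserved intact segments, and extract them likewise.
7. Incubate each extract with substrate at its region's pH, staying in the linear range. Stop with alkaline buffer and read against blanks and methylumbelliferone standards made up in matching extract.
8. Scale to the full extract volumes, add supernatant and pellet activities, and divide by larval mass.
9. Confirm that contents plus wall roughly equal the intact segments, then calculate the share of each region's activity found in its contents.

If those shares prove similar, milled whole segments will do for later rankings. For this run, rank by contents and report wall activity alongside.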